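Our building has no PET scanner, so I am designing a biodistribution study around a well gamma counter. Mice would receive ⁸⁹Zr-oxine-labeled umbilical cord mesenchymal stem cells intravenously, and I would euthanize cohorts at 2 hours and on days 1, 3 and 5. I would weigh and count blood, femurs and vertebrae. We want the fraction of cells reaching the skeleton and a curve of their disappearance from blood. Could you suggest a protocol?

Build the study around deferoxamine treatment. A gamma counter, just like a scanner, registers zirconium whether or not it is still inside a cell. Metal lost from your cells will pass through blood and build up in the very bones you collect. With deferoxamine, expect nearly all the false skeletal counts to be gone by about day 3 and overall blood signal to be around six times lower.

Before ordering mice, grow labeled cells for five days in the presence and absence of the drug. Measure viability, and count cells and medium separately. Short exposure leaves the label in live cells, but longer exposure is an open question. Should either retention or viability suffer, try lowering the exposure or back up the tissue numbers with donor-specific qPCR.

Split every cohort into a main chelated group and an unchelated comparison group. The main group gets 50 mg/kg into muscle 30 minutes ahead of the cells, followed by three doses a day until collection. The drug will have done little by your two-hour point, so rely on donor DNA there. Add mice receiving free ⁸⁹Zr, with and without treatment, as a clearance test. Their leftover counts should not be deducted from your cell results.

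At each harvest, flush the femurs and put marrow and bone in different tubes. Count everything against a standard of the injected dose. Reserve tissue for qPCR to confirm homing, because dead cells whose membranes are intact may still contribute counts.

Assay blood by qPCR too. Multiply cells per gram by 100 and divide by cells injected to get percent injected dose per gram. Judge agreement with the counter by area under each curve, as correlation can look excellent even when one is several times too high.

Use the chelated blood curve if the areas roughly match, and the qPCR curve if they do not. Take your skeletal estimate from the chelated day 3 and day 5 samples that donor DNA confirms.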